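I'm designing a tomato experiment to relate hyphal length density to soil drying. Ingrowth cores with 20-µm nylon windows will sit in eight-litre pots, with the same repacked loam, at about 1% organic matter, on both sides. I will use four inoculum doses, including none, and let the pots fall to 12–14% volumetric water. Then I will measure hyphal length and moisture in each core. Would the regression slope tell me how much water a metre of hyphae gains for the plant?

It wouldn't tell you that by itself. Nylon mesh impedes flow in drying loam, however well you pack it. Fungus-free cores can remain four to five percentage points wetter than the pot, and colonized ones about half that. The likely cause is a partial shrinkage gap that hyphae can span, so even a tidy slope may reflect recovery of flow that undivided soil would permit. I would proceed as follows.

1. Prepare replicate fungus-free calibration cores of your loam, with and without mesh at mid-height. Install tensiometers 1.25 cm above and below that plane.
2. Evaporate both sets at similar rates through your moisture range. If mesh enlarges the potential difference, you have a barrier. Expect the tensiometers to fail at around −80 to −150 kPa, and flag anything drier as extrapolated.
3. For each dose's pot moisture, use the retention curve to convert the lower readings into predicted core water contents with and without mesh. The calibration is working if your zero-dose cores match the mesh prediction.
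4. Strip the mesh from spare intact colonized and control cores, resaturate them, and allow 12–15 days to measure retention and conductivity by evaporation. This looks for structural benefits that mesh may hide, although hyphae might decay in that time. Compare at equal water content and at equal potential. Colonized loam can conduct up to about three times better at equal low water content yet no better at equal potential, and that gain probably comes from greater earlier drying.

Should densely colonized cores land on the no-mesh prediction, that won't prove restored flow or rule out an additional benefit. Larger plants draw more water, and the predictions come from different equipment.

If the mesh changes nothing, fit your regression uncorrected over the tested range. If it does impede flow, plot depletion against hyphal density with both baselines shown, and describe the slope as specific to your ingrowth cores.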